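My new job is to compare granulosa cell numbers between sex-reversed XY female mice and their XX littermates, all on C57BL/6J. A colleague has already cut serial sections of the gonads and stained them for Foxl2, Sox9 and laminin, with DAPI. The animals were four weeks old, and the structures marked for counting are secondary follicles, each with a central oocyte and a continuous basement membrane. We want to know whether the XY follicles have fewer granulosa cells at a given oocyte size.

Foxl2 counts in an XY gonad deserve a moment's thought. In fetal gonads partway through sex reversal, as in Znrf3 mutants, the Foxl2-positive, Sox9-negative pool also contains an enlarged population of feminised supporting-like cells. They appear to lie well outside the rete, so removing that region and the interstitium does not cure the overcount. For that material I would add Pax8, score even weak signal, and hold the result as provisional pending single-cell sequencing, because no known marker settles identity.

What I have, though, is postnatal secondary follicles. The cells layered between an oocyte and its follicular basement membrane are granulosa cells by anatomy. I am not relying on Foxl2 to pick them out of unorganised fetal tissue, and nobody is asking which embryonic population they came from. An ordinary follicle count answers the question, so this is my plan.

1. I will have the slides coded so that I cannot see the genotypes.
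2. I will follow each follicle through the series and use only the section through the oocyte's nucleolus, counting each follicle once.
3. I will set aside torn or atretic follicles by the same criteria in both groups and record how many there were.
4. I will trace the laminin boundary and count the somatic nuclei inside it, using Foxl2 to help resolve them. Theca cells lie outside and are left out. Any Sox9-positive nuclei will get their own column.
5. I will measure two perpendicular oocyte diameters and average them.
6. I will plot granulosa cells per cross-section against oocyte diameter and compare genotypes, with mouse as a random effect because follicles from one animal are not independent.

I can report the result as granulosa cells per follicle cross-section, with no further staining or sequencing.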